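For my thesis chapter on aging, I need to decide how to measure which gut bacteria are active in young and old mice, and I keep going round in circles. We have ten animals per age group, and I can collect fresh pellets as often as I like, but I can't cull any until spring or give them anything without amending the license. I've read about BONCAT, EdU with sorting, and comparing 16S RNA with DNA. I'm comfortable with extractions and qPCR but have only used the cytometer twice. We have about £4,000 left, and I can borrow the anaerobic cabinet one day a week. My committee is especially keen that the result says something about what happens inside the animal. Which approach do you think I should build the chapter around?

I'd build it around 16S RNA and DNA from pellets frozen as soon as they're passed. That reflects the community as it left the mouse, suits your skills and needs no amendment. BONCAT and EdU would measure activity during a tube incubation, and require you to learn bacterial sorting on one cabinet day a week. EdU would probably also need added broth, since diluted fecal supernatant alone supports little labeling, so it would show which bacteria can replicate when fed.

Collect from all twenty mice on three occasions at the same time of day, straight onto dry ice. Extract RNA and DNA from the same lysate, treat the RNA with DNase and include no-RT controls. That makes 120 libraries, roughly £2,000 to £3,000 plus kits, but get a quote and drop to two occasions if needed. Pilot four pellets first, and sample across as many cages as possible, since cage effects can masquerade as age.

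The catch is that ribosome content indicates potential activity, and dormant cells can retain ribosomes. Compare each taxon between ages, avoid ranking taxa against each other, and filter out rare ones, whose ratios are noisy.

If your committee really means growth, spend the money on shotgun sequencing one pellet per mouse for peak-to-trough ratios, which estimate replication in the animal for abundant species. BONCAT is better for a follow-up on substrate responses.

Keep a little money for cecal contents in spring, to check how well pellets represent activity further upstream.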